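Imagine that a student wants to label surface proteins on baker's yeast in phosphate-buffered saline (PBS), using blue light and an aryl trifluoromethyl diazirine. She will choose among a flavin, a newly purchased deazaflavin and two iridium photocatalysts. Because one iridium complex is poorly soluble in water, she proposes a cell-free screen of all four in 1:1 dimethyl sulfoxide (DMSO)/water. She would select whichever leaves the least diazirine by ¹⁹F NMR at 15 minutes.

Question 1. Why could this screen select the wrong catalyst for yeast?

Answer. It measures activity in a medium the yeast will not be in. One deazaflavin activates all of such a diazirine within about 5 minutes in argon-sparged PBS, while three times that exposure leaves some behind in DMSO/water. It remains an open question whether her flavin and deazaflavin respond this way. If they do, she could discard a catalyst that works well in buffer. Her default should be PBS for every candidate that dissolves there.

Question 2. If she needs the shared solvent, how should she find out whether it is acceptable?

Answer. She should compare time courses in both media for each catalyst soluble in both. Each vial takes 1 mL of either PBS at pH 7.4 or DMSO/water, plus 10 µL of 10 mM diazirine and 10 µL of 1 mM catalyst in DMSO. The buffer vials then contain only about 2% DMSO.

She seals them, sparges with argon for 10 minutes, and applies a 30 W, 450 nm LED for 1, 2, 5 or 15 minutes, with unlit controls alongside. Using NMR integrals normalised to an internal standard, she calculates percentage conversion as 100 × (1 − lit/unlit). If both media give 100% at the first point, she repeats with briefer exposures. Curves that coincide before completion justify the shared solvent. A gap in either direction means that catalyst must be benchmarked in PBS.

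Question 3. What should determine her final choice?

Answer. Performance under the real conditions should determine it. For a reaction destined for 50% DMSO, she would rank in that solvent and accept any penalty. For yeast, she needs activity in buffer and attachment to protein, which conversion alone does not measure. She should take the best performers in PBS onto cells and choose the one that labels their surface proteins best.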